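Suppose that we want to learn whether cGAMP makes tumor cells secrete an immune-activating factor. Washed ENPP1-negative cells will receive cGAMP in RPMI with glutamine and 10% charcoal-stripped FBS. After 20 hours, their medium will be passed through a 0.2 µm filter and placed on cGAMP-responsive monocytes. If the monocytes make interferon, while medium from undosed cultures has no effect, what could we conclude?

Transfer of tumor cells, the obvious objection, is excluded by the filter.

Less obviously, the design leaves disposal of the stimulus to a treated ingredient. Such ingredients cannot be assumed to do everything that their sources did, because a treatment's effects may extend beyond its purpose. Any stimulus left intact then travels with the sample.

Here, experience with ordinary serum suggests that a night's incubation will destroy the cGAMP. If it does not, our own reagent could be mistaken for a secreted factor.

The result would therefore not establish such a factor. Charcoal-stripped FBS can lack ordinary serum's cGAMP-hydrolyzing activity, an unexplained finding reported for one commercial product. With no cellular ENPP1 either, expect most of the dose to reach the monocytes.

Incubate the same dose in cell-free medium for 20 hours, then filter and transfer it identically. Measure cGAMP in both media, diluting as for time zero. Only a response beyond that produced by a matching amount of leftover cGAMP suggests a contribution from the tumor cells.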